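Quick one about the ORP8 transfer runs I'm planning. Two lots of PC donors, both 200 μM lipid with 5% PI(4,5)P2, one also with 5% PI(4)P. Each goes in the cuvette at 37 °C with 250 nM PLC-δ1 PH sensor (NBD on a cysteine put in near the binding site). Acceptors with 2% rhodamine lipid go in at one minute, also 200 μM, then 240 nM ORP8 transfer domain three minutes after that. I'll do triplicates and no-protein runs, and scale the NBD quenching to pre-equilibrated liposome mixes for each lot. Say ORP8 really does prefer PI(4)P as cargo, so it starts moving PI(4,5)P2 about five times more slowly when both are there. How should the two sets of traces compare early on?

Let's start with what makes the signal. Each donor lot has about 5 μM PI(4,5)P2 in its outer leaflet, well above our 250 nM sensor. As ORP8 moves that lipid, the sensor redistributes to the acceptors and rhodamine quenches its NBD, so early quenching tracks delivery.

Now suppose we got the wrong answer with perfectly good controls. The step to suspect would be sensor recognition, since we have put a dye near the binding site. If the sensor also followed PI(4)P, rapid transfer of that lipid would look like PI(4,5)P2 transfer and hide the competition. The no-protein traces would stay flat, and endpoint scaling would not separate the two cargoes.

How much cross-binding would that take? If PI(4)P moves about as fast as uncontested PI(4,5)P2, and accounts for 5% of sensor binding, our relative slope rises from 0.20 to roughly 0.24. Erasing the difference would need substantial binding to PI(4)P or far faster PI(4)P transport. PLC-δ1 PH strongly prefers PI(4,5)P2 through contacts with both the 4- and 5-phosphates, and a nearby label is more likely to weaken binding than to create a new specificity.

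We might also worry that the labelled sensor binds poorly or sticks to bulk PC. Either would shrink the difference between the starting mix and the pre-equilibrated standard, so we would see it. A modest affinity loss or constant background largely scales out, and sensor sequestration takes only about 5% of the accessible PI(4,5)P2 in either lot.

So we expect both sets to be nearly flat after the acceptor mixing step, then to quench once ORP8 goes in at four minutes. The PI(4,5)P2-only donors should quench faster, and those also carrying PI(4)P should show about one fifth of their initial normalised slope. We should fit the earliest portion, because the competition changes as PI(4)P redistributes.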